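Dear colleague,

Turnover does not pause for an experiment, and it can erase a response before you collect it. In pooled stem cell screens, the best differentiation factors work within a day. Their cells then die more and divide less than their neighbours, so after several days the strongest hits may be barely represented. Now to your plan.

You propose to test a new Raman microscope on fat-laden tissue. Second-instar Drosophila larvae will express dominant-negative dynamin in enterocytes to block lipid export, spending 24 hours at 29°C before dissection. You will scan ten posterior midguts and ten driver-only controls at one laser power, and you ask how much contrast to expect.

You too are counting on an induced change to survive a long wait. Your droplets are the equivalent of those strong hits, though what dwindles is a cell's contents. Expect disappointing contrast, possibly none or even reversed, for which you might unfairly blame the microscope.

Retention after dynamin inhibition is temporary. Droplets accumulate over 3–6 hours and are much depleted at 24, perhaps because the cells also stop taking up lipid efficiently.

Keep your larvae at 18°C until they are almost ready, shift both genotypes onto prewarmed food, and dissect after about 6 hours. Stain a few siblings with Nile red, so that you know the tissue is loaded before judging the instrument.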